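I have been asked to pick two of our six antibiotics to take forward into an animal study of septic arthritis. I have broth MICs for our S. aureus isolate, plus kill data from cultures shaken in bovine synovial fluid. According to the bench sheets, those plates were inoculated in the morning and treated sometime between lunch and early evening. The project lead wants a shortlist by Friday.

Before ranking anything, I need to know what each drug was up against. From 10^5 CFU/ml, shaken S. aureus forms 5–30 µm aggregates in roughly 6 hours and visible clumps by roughly 9. Infected joints can hold either, and size may affect killing, so our ranking could partly reflect the bench schedule. I will ask for time to repeat it.

Timing is inconsistent between labs, so I will first image SYTO 9-stained pilot cultures before, at and after 6 hours, using our own plates and fluid lot at 37°C and 200 rpm.

Then I will dose one set when most cells are in 5–30 µm aggregates with nothing visible, and another once I can see clumps. Each gets an equal volume of double-strength drug in synovial fluid. I will count parallel wells at dosing and treated wells 24 hours later, dispersing both with sonication and proteinase K.

The shortlist should rest on the concentration giving 99.9% killing at each size. If the two rankings disagree, the lead needs to see both.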